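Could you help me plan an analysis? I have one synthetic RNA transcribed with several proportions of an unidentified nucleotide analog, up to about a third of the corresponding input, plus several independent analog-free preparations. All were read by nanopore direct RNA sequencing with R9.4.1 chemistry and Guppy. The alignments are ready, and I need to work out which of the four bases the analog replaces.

Above all, correct every position against that same position in your analog-free RNA, by subtracting the control value of mismatches / (matches + mismatches). Then rank sites with sufficient depth and count bases in the 5% at either extreme. Your candidate is the base concentrated at the high end relative to the low end and the sequence overall.

Keep transcript-wide totals for showing dose response. They can implicate U, this system's weakest call, even when the analog replaces C. The ranking has not been widely tested, so include a known analog.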